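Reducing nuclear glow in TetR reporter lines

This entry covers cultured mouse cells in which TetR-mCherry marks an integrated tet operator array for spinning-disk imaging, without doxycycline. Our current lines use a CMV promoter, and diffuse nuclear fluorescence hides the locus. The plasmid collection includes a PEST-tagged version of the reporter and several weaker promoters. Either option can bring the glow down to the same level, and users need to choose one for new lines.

Use stable TetR-mCherry with a weaker promoter.

1. Leave out the PEST tag. Degrading bound protein empties operators, multiplying apparent Kd by 1 + kdeg/koff, the added term being degradation rate over dissociation rate. Equal glow can therefore conceal very unequal occupancy.
2. Choose the lowest expression at which spots approach their maximum brightness, because more protein mainly adds background.
3. If considering PEST anyway, compare spots at matched background. LacI in yeast can lose tenfold or more, but the loss for TetR in these cells needs measuring.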